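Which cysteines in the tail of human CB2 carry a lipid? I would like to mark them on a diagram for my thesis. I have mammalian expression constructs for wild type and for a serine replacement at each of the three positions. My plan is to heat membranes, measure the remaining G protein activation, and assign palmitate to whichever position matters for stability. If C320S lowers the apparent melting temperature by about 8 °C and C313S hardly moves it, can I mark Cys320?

A melting curve of this kind arises because heat progressively removes the receptor's ability to activate G protein. It reports how well a mutant survives in its surroundings, which does not tell you what was attached to the replaced residue.

In CB2, your reasoning would pick the wrong position. Palmitate is detected on Cys313, although C313S looks harmless in membranes. That mutant is strongly destabilized once purified in Façade-TEG with cholesteryl hemisuccinate. No palmitate is detected on Cys320, and C320S is nearly as stable as wild type in that detergent. Its weakness in membranes is unexplained.

A workable way to map the site is tandem mass spectrometry.

1. Express wild type and the three mutants in mammalian cells, and purify them in parallel.
2. Digest each protein without reduction or alkylation. Tell your facility explicitly, because routine preparation includes both, and reducing agents can strip palmitate from cysteine.
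3. Collect tandem spectra, and search with palmitoylation as a variable cysteine modification of about 238.23 Da. Expect unmodified peptide too, since palmitate is detected on only part of the purified receptor.
4. Use the fragment ions to place the added mass on a particular residue, especially if a peptide contains two cysteines.
5. Check that the modified peptide disappears when that cysteine is replaced and persists when the others are.

Should you later want one of these mutants for work in detergent, rank them purified in that detergent, including any that look poor in membranes.

*Follow-up from the asker: Is the mapping certain to find every site?*

No. You can rely on a well-localized modification backed by the mutant controls. The linkage is labile, though, so a cysteine with no signal may have lost its palmitate during handling. Run the digests, mark the positions that the spectra support, and describe the rest as "palmitate not detected."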